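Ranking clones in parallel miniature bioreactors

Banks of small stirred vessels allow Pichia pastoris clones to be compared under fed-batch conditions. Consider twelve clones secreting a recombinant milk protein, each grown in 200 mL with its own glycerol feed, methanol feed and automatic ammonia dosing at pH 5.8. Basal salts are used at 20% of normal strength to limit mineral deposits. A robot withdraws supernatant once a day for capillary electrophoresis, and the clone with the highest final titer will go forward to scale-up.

The ammonium initially present in basal salts medium is set by how much acid the ammonia has to neutralize, whatever the vessel's size. Between pH 5.5 and 6, in mM:

Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

Dilution to 20% lowers this from around 350 to 70 mM, and automatic pH dosing does not ensure that even this much persists. Such cultures can undergo sudden, total proteolysis of the product, so an excellent clone may turn blank between two daily readings. Protection must therefore be built into the starting medium.

1. For each liter, use 5.3 mL of 85% phosphoric acid, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate, 0.8 g KOH and 0.2 g calcium sulfate, plus the customary glycerol and trace salts.
2. **Include 5 to 6 g/L ammonium chloride in every vessel before ammonia titration and inoculation.** This is the decisive step, contributing roughly 100 mM ammonium. Ammonium sulfate at 6 to 7 g/L is an alternative that requires testing.
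3. Expect initial conductivity to rise by about 12 mS/cm. Dilute or diafilter before ion exchange, and lower the dose only if a parallel vessel confirms that the protein survives.
4. During pilot work, program sampling every few hours once glycerol feeding begins. Assay ammonium and top it up well before exhaustion. Analyze reduced samples, since disulfides can hold cleaved chains together. A peak that grows and then disappears signals degradation.
5. Harvest and rank by intact protein. Where breakdown continues with plentiful ammonium, try briefer induction and fewer cells.

Support for this practice is limited to a few related proteins, without controlled comparison, and starvation-induced protease release remains a hypothesis. Reduced copper and EDTA may also have contributed, and minor clipping can remain. Fast methanol users, inductions beyond a day or dry weights above about 55 g/L may require more nitrogen, phosphate, potassium and magnesium.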